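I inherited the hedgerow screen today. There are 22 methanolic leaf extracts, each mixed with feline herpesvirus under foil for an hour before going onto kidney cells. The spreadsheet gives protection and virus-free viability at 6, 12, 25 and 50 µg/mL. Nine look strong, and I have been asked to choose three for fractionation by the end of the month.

Alcoholic leaf extracts usually carry pheophorbide A, a chlorophyll derivative that can inhibit enveloped viruses at tens of nanograms per milliliter. At our top dose, 0.1% by mass supplies 50 ng/mL. That could be an entire hit, foil notwithstanding, so taking the three highest scores is unsafe. Rejecting everything containing it would probably discard my best material too.

I need to know how much protection it leaves unexplained. I'll measure each extract's pigment fraction against a standard by HPLC at 650 nm, then multiply by dose. Three independent titrations of pure pigment, under the same foil with the same virus and cells, will give me a Hill curve converting those concentrations into expected protection. Findings differ among labs, so this also checks whether the correction matters here.

Among non-toxic samples protecting above 80%, I'll choose the largest gaps between observed and expected, with lower dose settling ties. Each gap must clear assay noise, provisionally ten percentage points, combined with the prediction's error. Where expected protection is almost complete, I'll dilute and retest, because a second active would be invisible.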